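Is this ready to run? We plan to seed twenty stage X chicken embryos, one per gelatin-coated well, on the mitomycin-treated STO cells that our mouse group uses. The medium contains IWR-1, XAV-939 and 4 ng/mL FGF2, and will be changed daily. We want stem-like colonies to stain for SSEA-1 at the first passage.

Best answer: Borrowing a living support from another species' protocol makes me pause, because cells sold or shared for the same job need not do it equally well. The trouble requires a support that suits the original cells but fails yours. For chicken blastoderm in this medium, primary mouse embryonic fibroblasts are such a support: most cells differentiate on them, for unknown reasons.

Your mouse group, however, keeps STO, on which most embryos give colonies. Go ahead with their stock, both inhibitors and FGF2 at 4 ng/mL. Thaw the feeders the day before, and passage onto fresh STO after two to three days. These cultures last only several passages, which is ample for your staining.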